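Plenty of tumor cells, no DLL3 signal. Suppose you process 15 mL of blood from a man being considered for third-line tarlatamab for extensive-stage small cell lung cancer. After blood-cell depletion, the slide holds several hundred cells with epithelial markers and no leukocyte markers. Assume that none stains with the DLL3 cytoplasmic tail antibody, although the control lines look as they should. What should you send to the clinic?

This is a low score, and about three quarters of patients below the 25% cutoff progress. However, a tumor can respond to tarlatamab with just this staining picture. The drug binds the outside of DLL3, and you have tested only the inside. Counting more cells or repeating the same stain cannot close that gap.

Split the reserved cells, or request another draw. Stain one portion for the tail and another with a validated extracellular antibody, running positive and negative lines with each. Keep some cells for RNA.

If only the extracellular portion is positive, tell the clinic that this domain is detectable and sequence the transcript's tail-encoding region. An antibody matched to the drug's site is then the first assay change to try, and it needs its own cutoff validation.

If both portions are negative, the finding covers only those cells. DLL3 varies within tumors, so suggest tissue testing if treatment hangs on it.

Meanwhile, report "DLL3 cytoplasmic epitope not detected", describe the score as unfavorable, and advise against withholding tarlatamab on that result alone.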